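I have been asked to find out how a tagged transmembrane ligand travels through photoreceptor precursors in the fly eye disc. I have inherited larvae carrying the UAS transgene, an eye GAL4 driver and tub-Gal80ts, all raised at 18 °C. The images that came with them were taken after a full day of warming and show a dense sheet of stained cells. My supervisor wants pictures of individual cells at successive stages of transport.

My instinct is to make clones and wait at least six hours for signal, but I may need neither. With Notch in wing discs, two hours of release from Gal80ts can already give detectable protein in isolated cells. Waiting longer would cost me both that separation and the start of the journey.

So I will give two hours at 29 °C, fix one batch immediately, and return the others to 18 °C for one, two and four hours. I must search the driver's domain at high magnification, because a few positive cells could pass for a blank disc. Tissue outside the domain will set my background.

I need stacks through whole cells, since the first signal should be in endoplasmic reticulum puncta around the nucleus. I could mistake those for endosomes, so I will stain for Calnexin, then use Golgin84, Rab5 and Rab7 to follow progress.

I cannot assume the timing transfers to my ligand and driver. If labelled cells touch, I will shorten the warming, and if none appear, I will extend it.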